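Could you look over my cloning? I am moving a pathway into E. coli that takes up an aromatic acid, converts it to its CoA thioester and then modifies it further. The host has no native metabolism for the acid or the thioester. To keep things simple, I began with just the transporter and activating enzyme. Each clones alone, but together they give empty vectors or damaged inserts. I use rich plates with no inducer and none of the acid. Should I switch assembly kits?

Try building a bigger plasmid that includes the next enzyme in your pathway. Your kit may be making the right molecule, only for the cells that receive it to stop growing.

An uninduced promoter still makes some protein, and rich medium may contain traces of acids your enzyme accepts. Every molecule activated then ties up a CoA that your host cannot readily recover. The pool is small, so a slow drain could exhaust it. Changing kits would leave that untouched.

Here is what I would do.

1. Go through your maps, temporary constructs included, and mark any that have uptake and activation but no way to release CoA. Assume undefined ingredients might provide substrate.
2. Pick an enzyme, or a short series, that frees CoA or converts your thioester into an easily hydrolyzed one. Use your own next steps if E. coli provides their cosubstrates. Otherwise, an unrelated consumer can serve. Do not reject one for being slow, as it only has to handle trace amounts.
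3. Install it on this plasmid no later than the step that brings transporter and activator together. If it is also planned for a second plasmid, you can probably leave that copy in place.
4. Screen the redesigned assembly as usual, and stop sequencing colonies from the old one.
5. Show that your clones still do both jobs, because disabling either is another way to survive. Assay thioester formation, then grow them beside a transporter-free control at several acid concentrations, with and without inducer. Transporter-dependent inhibition is evidence of uptake, and seeing it uninduced exposes leak.

This advice rests on qualitative experience with benzoate. CoA depletion is the likely cause but is unmeasured, and extension to other acids is untested. You can check by comparing recovery of your old design on defined and rich media. Tighter repression might also help, though that is untested too.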